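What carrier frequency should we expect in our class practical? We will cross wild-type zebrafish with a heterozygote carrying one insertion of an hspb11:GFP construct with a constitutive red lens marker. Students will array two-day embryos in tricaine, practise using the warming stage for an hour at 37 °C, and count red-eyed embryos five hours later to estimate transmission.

Your embryos will be drugged for handling before a fluorescent signal is scored, and procedures that help us look can alter what we find. In Toxoplasma, a lipid probe can even generate the vesicle cluster that it lights up. Here, tricaine during heating should prevent the green signal from rising, since mild warmth appears to induce hspb11 reporters through muscle activity. That would lower a carrier count if recognizing carriers depended on induction.

Your students, though, are counting red lenses. That protein accumulates without any heat treatment, and anesthesia changes neither its presence nor the embryo's genotype. Losing the entire green response would leave the tally untouched.

Expect about half to be carriers, with ordinary sampling scatter. Keep the tricaine as planned, and pool the class's counts to estimate transmission.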